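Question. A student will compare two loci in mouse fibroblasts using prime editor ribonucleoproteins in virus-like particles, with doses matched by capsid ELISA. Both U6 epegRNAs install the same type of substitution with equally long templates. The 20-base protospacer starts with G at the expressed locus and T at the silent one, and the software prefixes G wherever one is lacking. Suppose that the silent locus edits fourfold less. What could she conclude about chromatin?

Model answer. Unequal particle numbers would be the usual objection, but the ELISA matching deals with that.

However, a design rule that applies only to certain inputs treats the two samples differently. Even a minor alteration can matter if it affects the limiting component of a short-lived treatment, because nothing replenishes that component. Its effect is then easily credited to the variable under study.

Here the rule gives the expressed locus a 20-nucleotide spacer and the silent locus a 21-nucleotide one. The epegRNA tends to be limiting in particles, and an overhanging G probably makes it load less well. Equal capsid counts therefore need not mean equal amounts of working editor. The bias runs against the silent locus, exactly as closed chromatin would be expected to.

She could conclude only that this preparation edits its target less well. An extra 5′ G can by itself cost about three- to fivefold at some targets, enough to explain the whole gap, although its cost at this one is unknown. She should remake the silent-locus guide with 20 nucleotides, once retaining the T and once substituting G for it. These should be produced alongside the original, tested in replicated dose series, and sequenced after about three days. If the extension is responsible, the gap should narrow at subsaturating doses. Any remaining difference could still reflect guide sequence, so a claim about chromatin needs more sites, all targeted with 20-nucleotide spacers.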